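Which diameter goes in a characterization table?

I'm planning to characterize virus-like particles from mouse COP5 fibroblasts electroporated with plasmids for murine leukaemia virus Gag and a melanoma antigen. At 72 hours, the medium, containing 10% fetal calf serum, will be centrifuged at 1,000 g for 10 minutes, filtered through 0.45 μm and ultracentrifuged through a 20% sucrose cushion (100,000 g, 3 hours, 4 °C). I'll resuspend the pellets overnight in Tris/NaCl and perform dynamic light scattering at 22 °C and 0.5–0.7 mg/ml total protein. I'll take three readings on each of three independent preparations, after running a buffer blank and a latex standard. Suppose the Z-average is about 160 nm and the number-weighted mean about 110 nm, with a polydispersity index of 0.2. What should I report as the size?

My first question is whether the two numbers conflict, and I don't think they do. Scattering rises steeply with diameter, so the intensity-based Z-average favours larger particles. With a polydispersity index of 0.2, a number-weighted mean well below it is expected. The 110 nm figure is attractive because it resembles the size of murine leukaemia virus particles by electron microscopy, but it is calculated from the fitted distribution using assumptions about shape and optical properties, and that conversion amplifies fitting errors. The Z-average comes more directly from the data.

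I also wonder what else crosses the cushion. Vesicles from cells and serum, membrane fragments and aggregates can all pellet, and pelleting can clump particles. If large material dominated, I would expect a much higher Z-average, a higher polydispersity index, or a second intensity peak. These values suggest at most a modest upward pull. Vesicles of similar size could go unnoticed, but they would affect purity more than diameter, so I would describe the measurement as belonging to the preparation.

I would enter "hydrodynamic diameter (Z-average, DLS), 160 nm; polydispersity index, 0.2", giving the mean and standard deviation across the three independent preparations after averaging each one's readings. A footnote should state the buffer, 22 °C and the protein concentration. The 110 nm value can go in a separate column labelled as the derived number-weighted mean.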